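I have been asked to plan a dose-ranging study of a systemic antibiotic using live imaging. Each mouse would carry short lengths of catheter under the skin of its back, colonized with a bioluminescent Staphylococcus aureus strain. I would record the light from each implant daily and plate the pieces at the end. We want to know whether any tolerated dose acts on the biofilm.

The camera changes my readout, but the implants are still tubes under skin, and those can make an active drug look useless. By plate count, vancomycin can fail against S. aureus in intact pieces yet reduce it on pieces split lengthwise, though splitting is not proven to be the reason. I could misread a flat dose curve.

So I need a pilot first. I will split half the pieces before inoculation and give every mouse both forms in separate pockets, with the split ones lumen down. Once untreated counts plateau, groups of several mice will get vehicle, our top dose or vancomycin. Shape could affect how much light escapes, so plating will decide. For each form, I will average log10 CFU within each mouse and subtract the treated mean from the vehicle mean. Then I will repeat the pilot.

If neither form responds to our drug, I will check dose, susceptibility and biofilm tolerance. If both respond similarly, I will image intact pieces. If split pieces respond clearly better, I will image those and report activity against tissue-exposed biofilm.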